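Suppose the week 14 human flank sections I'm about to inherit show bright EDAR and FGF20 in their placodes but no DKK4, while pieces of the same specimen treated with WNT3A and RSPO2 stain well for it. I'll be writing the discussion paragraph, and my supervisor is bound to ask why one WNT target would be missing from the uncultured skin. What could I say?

I'd have to say that the reason is unresolved. The pattern itself is solid: native human torso placodes at this age express other WNT targets while DKK4 stays essentially invisible to RNAscope. The stained explants would clear the probe without supplying a mechanism. I can't blame storage, since that loss is unproven, or call the gene silent, since RT-PCR detects it in uncultured skin. I'll describe DKK4 as inducible but below in situ detection in uncultured week 14 flank, and assign no cause.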